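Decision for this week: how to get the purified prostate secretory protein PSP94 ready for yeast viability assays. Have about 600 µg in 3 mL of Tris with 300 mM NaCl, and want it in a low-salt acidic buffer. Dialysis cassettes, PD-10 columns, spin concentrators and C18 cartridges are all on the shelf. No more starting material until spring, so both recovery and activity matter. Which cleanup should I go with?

I'd dialyse, using a 3.5 kDa cassette, and add EDTA for the assay. PSP94 is only about 10.7 kDa, so avoid 10 kDa membranes. At 0.2 mg/mL, your main risks to recovery are adsorption and precipitation as the pH passes through its isoelectric point.

First dilute about 50 µL into the target buffer, check the pH, leave it overnight, spin, and compare supernatant with starting material on a gel. If it stays soluble, dialyse half the stock at 4 °C against 1 L for two hours, another litre for two hours, and a third overnight. A reasonable buffer is 10 mM sodium acetate at pH 4, provided your yeast tolerates it. Process the rest once recovery and activity look good.

Rinse the cassette with 200 µL of buffer, spin the pooled sample, keep any pellet, and measure A280. Store aliquots in low-binding tubes at −80 °C. Save the final dialysis buffer as your vehicle control, since acetic acid can itself affect yeast.

Bound calcium blocks killing by PSP94 and dialysis may not remove it, so good protein can look dead even at pH 4. Assay it both alone and premixed with equimolar EDTA, with an EDTA-only control, since EDTA can also inhibit yeast.

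You'll have at most about 19 µM, so use a prerinsed 3 kDa concentrator afterwards if you need more. PD-10 is better if you need it today, but takes only 2.5 mL per column and dilutes that to 3.5 mL. I'd skip C18, because solvent and drying add avoidable risk.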